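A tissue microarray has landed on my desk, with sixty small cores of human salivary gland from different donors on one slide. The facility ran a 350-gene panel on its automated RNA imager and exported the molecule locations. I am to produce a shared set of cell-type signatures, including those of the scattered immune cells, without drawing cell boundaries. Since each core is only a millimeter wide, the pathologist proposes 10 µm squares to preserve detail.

Above all, I must count how many genes support each component at different bin widths. Small cores make fine grids tempting, but a 10 µm square is just as sparse here as in a whole section. Independent component analysis could hand me isolated genes in place of immune signatures. It tolerates mixed bins, so I expect something near 40 µm to serve better, though this tissue needs its own check.

I'll grid each core at 10, 20, 30, 40, 60 and 90 µm and pool the bins with at least five transcripts at each width. Then I'll run sctransform and a 100-component FastICA on the full panel, point the extreme weights positive, and keep components whose kurtosis tops 3.

A gene counts when its loading is three or more standard deviations from its component's mean. Plotting the fractions of components with one such gene, and with at most three, should show where fragmentation takes off. I'll settle safely above that, provided ducts remain distinguishable and the immune components carry several matching markers.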